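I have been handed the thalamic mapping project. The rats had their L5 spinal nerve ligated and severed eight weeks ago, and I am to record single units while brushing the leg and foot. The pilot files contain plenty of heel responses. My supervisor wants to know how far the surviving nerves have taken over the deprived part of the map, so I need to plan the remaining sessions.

I can't call this takeover yet. L5 can regrow around an intact ligature, conducting from the sciatic by week two and supplying the paw by weeks three to four. I'll search beneath the knot under magnification, since the strand begins translucent and is easily overlooked.

I'll map, cut the freed stump and all regrowth at the old injury, then remap. Last, I'll verify that sciatic shocks activate no filaments across most of the L5 dorsal root. Only persisting responses count as spared, though losses could also reflect altered excitability from silencing spontaneous L5 firing.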